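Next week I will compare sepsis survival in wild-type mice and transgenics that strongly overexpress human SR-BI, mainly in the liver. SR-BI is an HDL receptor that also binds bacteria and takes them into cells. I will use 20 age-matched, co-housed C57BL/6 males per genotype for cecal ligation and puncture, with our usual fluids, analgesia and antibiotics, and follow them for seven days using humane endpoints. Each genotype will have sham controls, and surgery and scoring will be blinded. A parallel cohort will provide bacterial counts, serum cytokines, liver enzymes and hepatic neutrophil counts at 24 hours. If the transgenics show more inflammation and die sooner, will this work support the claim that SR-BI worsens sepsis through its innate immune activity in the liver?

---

Strong hepatic overexpression of SR-BI changes these mice before any bacteria escape the cecum. The receptor removes cholesteryl ester from HDL, and at high expression it drives plasma HDL very low. Our groups would therefore differ in circulating lipoprotein as well as in hepatic bacterial uptake.

That matters because HDL binds and neutralises bacterial lipopolysaccharide. With less HDL, more remains free to stimulate macrophages throughout the body, which could raise cytokines, recruit neutrophils to the liver, injure hepatocytes and hasten death. Those are the very findings we would attribute to the receptor's immune activity. Antibiotics do not remove the problem, since killed bacteria still release inflammatory material, and bacterial counts cannot resolve it, since sicker animals may control infection differently for either reason.

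Low HDL could also act through the adrenals. Mice depend heavily on HDL cholesterol to make corticosterone under stress. A depleted supply could blunt that response, weakening both the restraint on inflammation and the support of blood pressure. Again we would see more inflammation and earlier death. Sham animals might look entirely well, because they face neither the bacterial load nor the same sustained hormonal demand.

Differences in gut flora or surgical severity are much less worrying. Co-housing narrows the former, blinding guards against bias in the latter, and age, sex and strain are matched. Twenty mice per genotype could miss a modest survival effect, but would not invalidate a clear one.

The result would thus support the claim that SR-BI overexpression worsens sepsis, but would not establish hepatic innate immune activity as the cause. We can be very confident of that ambiguity, although HDL's actual contribution is uncertain. To pursue the mechanism, we should measure HDL and corticosterone at baseline and early in sepsis, and add a comparison in which whichever is deficient is restored to wild-type levels in the transgenics. Excess inflammation and mortality that survived this correction would make the immune explanation considerably more credible.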